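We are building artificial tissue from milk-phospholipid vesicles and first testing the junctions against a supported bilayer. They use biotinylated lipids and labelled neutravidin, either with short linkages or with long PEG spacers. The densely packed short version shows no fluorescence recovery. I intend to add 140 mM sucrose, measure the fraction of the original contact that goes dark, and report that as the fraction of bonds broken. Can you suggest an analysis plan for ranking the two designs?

Measure the total linker signal over the whole adhered area, redrawing its boundary in every frame. Dark area alone cannot count broken bonds. Water blisters stretch bonds and drive them intact into regions of close contact, far more strongly than the thermal motion your recovery test probes. Your short linkages can therefore vacate an area without failing.

1. Record lipid and neutravidin separately, starting before the addition and continuing through the first seconds. Subtract background, and correct for fading with an unshocked sample. A steady linker total supports displacement, while a further decline suggests breakage. Evidence for conservation is still limited, so establish it for both designs.

2. Confirm that the holes are blisters by finding lipid domes above them. Opening requires a pressure jump ΔΠ greater than roughly c√(k·kBT), where c is bond density, k is stiffness and kBT is thermal energy. Your shock should suffice and could lift up to about half the contact.

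3. Allow for spreading. The outline should grow mostly by the blister area, so your original boundary would miss bonds that moved outward. Expect dark holes without strong rims. Brightness between them should scale as initial area divided by remaining adhered area.

4. Predict their reach. Fractional penetration from the edge goes as √(D/(RKΔΠ)), with D the solute diffusivity in the gap, R the contact radius and K the water permeability. Compare contacts of similar radius.

5. Predict their size, spacing and distance from the edge with √(αz/K), where α is Darcy mobility and z is gap height. Dense, short bonds lower D and α, giving small peripheral holes. PEG should give larger, more widespread ones, which need not mean more breakage. Treat these scalings as qualitative guides.

Rank durability separately over tens of minutes, when blisters may bud, bonds may break and the PEG contacts may heal.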